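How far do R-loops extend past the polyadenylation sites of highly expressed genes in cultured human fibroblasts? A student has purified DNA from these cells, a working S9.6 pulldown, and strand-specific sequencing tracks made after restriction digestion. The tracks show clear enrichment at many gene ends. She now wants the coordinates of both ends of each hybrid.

Start with what becomes a read. An R-loop consists of a hybrid and a displaced DNA strand, flanked by duplex. S9.6 captures the hybrid together with whatever remains attached, so:

captured length = hybrid length + left flank + right flank.

After restriction digestion, each flank runs out to a restriction site. Deeper sequencing only defines those sites better.

To bring the flanks toward zero, cleavage must follow structure, removing the unpaired strand and severing the junctions. But the hybrid term must also stay unchanged. Mung bean nuclease largely satisfies both conditions. S1 looks suited to the first because it cuts opposite nicks, yet it yields displaced boundaries, even with short incubations, and less faithful strand-specific maps. Damage to the hybrid is a possible, unconfirmed cause. The error has no known general size, and better S1 conditions have not been excluded.

The first step is therefore 5 U of mung bean nuclease in 100 µl, overnight at 37 °C. Since that amount was set for TaKaRa enzyme with Arabidopsis DNA, a new supplier or load calls for titration around it until edges sharpen with known peaks preserved. Next come phenol-chloroform purification, sonication to about 250 bp, S9.6 capture and sequencing of a single-stranded DNA library.

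Fragment ends now have two origins. Sonication ends vary among molecules, while junction ends recur. It follows that boundaries appear as accumulations of read starts, averaged over cells.

This reasoning makes three testable predictions. If reads come from hybrids, prior RNase H treatment will eliminate them. If flanks were trimmed, peaks will share loci and strands with a parallel restriction library, but generally be shorter, with far fewer edges within 5 bp of restriction sites. If cleavage is accurate, reads will start at the known junction of a synthetic half R-loop. Test this by treating 10 ng with 20 U for ten minutes at 37 °C, then capturing and sequencing it. That check matters because the genomic comparison itself depends on S9.6, and support for nearly single-base accuracy extends to just one artificial substrate.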